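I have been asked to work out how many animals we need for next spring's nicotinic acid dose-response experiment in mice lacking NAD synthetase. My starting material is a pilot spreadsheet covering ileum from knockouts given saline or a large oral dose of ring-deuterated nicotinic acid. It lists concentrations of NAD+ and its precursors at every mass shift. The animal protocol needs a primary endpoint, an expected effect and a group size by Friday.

Everything downstream depends on my endpoint. Labeled NAD+ is tempting, but would these animals make any? BST1 can replace the deuterated base of nicotinic acid riboside with the mouse's own nicotinamide. The resulting nicotinamide riboside needs no synthetase to reach NAD+, and it carries no label. I could end up powering the experiment on noise while the real effect sits in M+0.

So I will use total NAD+ per milligram, adding M+0 through M+4 after correcting for natural abundance. My effect, Δ, is the dosed mean minus the saline mean. I want confidence intervals for that difference and for its unlabeled and labeled parts.

For 80% power at a two-sided 5% level, each pairwise comparison needs roughly 16s²/Δ² mice per group, where s is the pooled standard deviation. I should plan for a smaller Δ than the pilot suggests, because the bypass is not established at low doses.

I will also keep both ribosides on the assay panel. If the gain is unlabeled, more labeled nicotinic acid riboside and more unlabeled nicotinamide riboside would point toward exchange.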